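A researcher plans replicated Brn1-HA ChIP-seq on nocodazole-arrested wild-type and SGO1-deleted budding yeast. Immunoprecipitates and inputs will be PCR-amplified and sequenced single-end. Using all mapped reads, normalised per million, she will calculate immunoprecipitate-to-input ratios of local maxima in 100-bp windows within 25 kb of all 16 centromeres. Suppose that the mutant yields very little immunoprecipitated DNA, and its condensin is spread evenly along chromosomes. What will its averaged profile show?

I'll start with the normalisation. Scaling per million discards the absolute yield, so evenly spread condensin should give the same read distribution as input, and a ratio near one however little DNA came down.

Could PCR duplicates spoil that? Ten million reads over a 12 Mb genome give about 80 per 100-bp window. As a rough estimate, even 10 pg of 300-bp fragments contains thirty million molecules. If 1 to 10% enter the library, each window has about 2.5 to 25 independent molecules, so many reads will indeed be duplicates. But averaging 16 centromeres pools about 40 to 400 molecules per position, giving sampling noise of roughly 5 to 15%, or somewhat more with uneven amplification. To fake a broad, severalfold pericentromeric peak, overamplified fragments would have to cluster at matching distances from many centromeres. Random duplication won't do that, although AT-rich centromere cores could show a narrow dip from amplification bias.

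I also need to consider the local maxima, because lumpy coverage has higher maxima than smooth coverage with the same mean, and averaging won't remove that bias. With 50-base reads, I estimate that the ratio would rise by roughly 10 to 20% for the richer library and approach twofold for the poorer one. That could matter when comparing absolute heights between strains, but it applies equally across the whole 50 kb, so it cannot create centromeric enrichment.

I expect the mutant's averaged profile to be essentially flat, with no pericentromeric peak, somewhat noisier than wild type and sitting around one or modestly above it. It won't fall towards zero, and its height says nothing about how much condensin is bound. She should compare each strain's centromeric signal with its own flanks, and can check any raised baseline by using window means. Measuring absolute loss would require a spike-in or ChIP-qPCR.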